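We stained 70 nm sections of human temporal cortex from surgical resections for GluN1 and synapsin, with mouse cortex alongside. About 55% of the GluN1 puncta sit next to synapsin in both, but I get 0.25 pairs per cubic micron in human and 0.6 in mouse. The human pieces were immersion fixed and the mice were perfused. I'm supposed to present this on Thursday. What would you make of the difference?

I wouldn't call it a species difference yet. Human cortex does have a lower synapse density than mouse by EM, and a roughly twofold gap is plausible, so your result may well be largely real. However, species and fixation change together in your comparison. The matching 55% is reassuring about staining specificity, but losing whole synapses from detection could leave that fraction unchanged.

Before Thursday, I'd check these in the existing images:

1. Compare synapsin and GluN1 densities separately, along with punctum brightness. Similar reductions with preserved brightness favor fewer synapses, whereas dim puncta and threshold-sensitive counts suggest missed ones.
2. Compare matching layers and count per volume of neuropil, excluding somata and vessels.
3. Plot human density against distance from the fixed surface and time to fixation, if recorded. A decline with either points to preservation.
4. Shift one channel by a couple of microns to estimate chance pairing, which will be higher in the denser tissue.

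Show each patient and mouse as a point, and say, "Detected pair density was about 2.4-fold lower in human, in the direction expected from EM, although fixation differed." Mention patient age, diagnosis and mouse cortical area too.

The best next experiment is to immersion fix mouse cortex after a matching delay. If it stays near 0.6, fixation is an unlikely explanation.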